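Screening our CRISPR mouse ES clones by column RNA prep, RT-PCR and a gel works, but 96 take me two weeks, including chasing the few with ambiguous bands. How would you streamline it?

I would move the first screen to genomic PCR on crude lysates and make RNA only from the finalists. Assuming these are knockouts, that should take three or four days once the plate is grown.

1. Split the clones into replica 96-well plates and freeze one. Grow the DNA plate on gelatin, ideally for two passages without feeders, whose wild-type DNA makes knockouts look heterozygous.
2. Wash with PBS and add 50 µL of QuickExtract or a PCR-compatible proteinase K buffer. For the latter, transfer to a PCR plate, digest at 56°C for an hour, and inactivate at 95°C for ten minutes.
3. Use 1 µL in a 15 µL PCR, with parental and water controls. For deletions, run one pair flanking the cuts and another inside the deleted region. For small indels, amplify 400 to 700 bp around the cut. For knock-ins, test both junctions.
4. Load gels with a multichannel pipette, or for indels, send the plate for Sanger sequencing and analyze it with ICE or TIDE against the parental trace.
5. Expand about six good clones and confirm them by sequencing, your existing RT-PCR and ideally a western, aiming to keep three independent lines.

Stop chasing ambiguous clones if you have enough clear ones. They are often mixed colonies, so repeating the PCR seldom settles anything. Subclone one only if you need it. Also remember that an apparently homozygous indel can conceal a large deletion on the other allele, so check copy number in the finalists. If a confirmed homozygous deletion still gives a wild-type-sized RT-PCR band off feeders, sequence the band and compare it with the genome before discarding the clone. Some genes have transcribed retrocopies (spliced mRNAs reinserted elsewhere as DNA) that survive the knockout and retain both primer sites.

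If the screen has to read RNA, as with a splicing edit, drop the individual columns. A direct lysis kit such as Cells-to-CT, or a 96-well magnetic bead prep, gets a plate to cDNA in half a day. Junction-specific qPCR can then replace the gel. Try it first on a few clones you have already scored.

If you regularly screen several plates, barcoded amplicon sequencing becomes worthwhile, since it resolves individual alleles and flags mixed clones in one run.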